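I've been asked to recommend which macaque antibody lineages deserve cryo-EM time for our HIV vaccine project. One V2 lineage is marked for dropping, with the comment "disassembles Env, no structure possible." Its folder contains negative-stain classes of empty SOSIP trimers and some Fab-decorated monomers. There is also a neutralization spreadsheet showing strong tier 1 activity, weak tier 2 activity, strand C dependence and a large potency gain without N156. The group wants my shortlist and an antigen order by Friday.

A closed Env trimer hides some V2 surfaces behind neighboring protomers, whereas a free protomer leaves them exposed. These classes could therefore arise without the Fab breaking anything. It may bind perfectly well to an occluded-open trimer, with protomers rotated outward, still assembled, and V1V2 still over V3. Dropping the lineage now could mean ranking on a false negative.

The spreadsheet is what persuades me. N156 helps hold the apex together, and this lineage does better without it. Taking that glycan off our antigen could give plenty of intact complexes, so my recommendation should wait on the following work.

First, I'll reconstruct the small bound particles and overlay them on closed and occluded-open models. If the Fab hits a neighbor only in the closed model, I'll order N156Q, leaving N160 and the remaining stabilization alone.

I can't assume our PGT145 column will capture it. That route suits suitably stabilized CH505 N156Q, but some other N156 mutants bind PGT145 badly and make more non-native particles. I'll test binding first. If it's weak and 2G12 binds, I'll use 2G12. Either way, size exclusion follows, and I need to see intact trimers by EM before any Fab goes in.

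Next I'll leave 10 µg trimer and 36 µg Fab in 100 µL overnight at 22°C, dilute, fix with 0.08% glutaraldehyde for five minutes, quench with Tris, concentrate and stain. I'll compare the map against both models and see whether my protomer reconstruction fits at the same site and angle. A grid of the matched parent with Fab will test the glycan's role, and one of the mutant alone will look for spontaneous opening. The complex by itself can't distinguish captured from induced opening.

The precedent is thin and doesn't cleanly separate glycan from strain, so I'll budget for a second Env background with the same quality checks. On Friday the lineage stays on the shortlist, conditional on intact complexes.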